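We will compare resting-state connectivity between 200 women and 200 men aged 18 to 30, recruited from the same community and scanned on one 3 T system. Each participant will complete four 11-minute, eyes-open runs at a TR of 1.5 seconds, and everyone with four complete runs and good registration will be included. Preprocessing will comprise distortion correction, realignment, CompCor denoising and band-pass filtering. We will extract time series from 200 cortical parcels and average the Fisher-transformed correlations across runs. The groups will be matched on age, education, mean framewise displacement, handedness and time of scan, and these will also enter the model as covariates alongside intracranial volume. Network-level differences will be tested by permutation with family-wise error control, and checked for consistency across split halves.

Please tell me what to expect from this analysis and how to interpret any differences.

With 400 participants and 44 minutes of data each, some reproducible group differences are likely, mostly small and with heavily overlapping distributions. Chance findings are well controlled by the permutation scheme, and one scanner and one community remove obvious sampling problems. Head size is modelled, but head motion enters as one number for 44 minutes of behaviour. What does that number discard? It loses whether movement was fast or slow, sustained or brief, evenly spread or concentrated in spikes. Those properties could determine how much artefact survives filtering and CompCor, and groups with identical means need not share them. This is a risk to check, and its direction and magnitude are unknown.

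The study should proceed with the whole displacement trace characterized. Compute its mean, variability, skewness, peak, share of low-frequency variance and Hurst index of persistence, averaging over the four runs. Compare women and men on these, covary their main principal components, and use permutations to confirm that the features no longer predict what remains of connectivity.

I would interpret only the differences that persist as robust to measured movement, with physiology still a possible source. If they fade, report that sex and motion pattern could not be separated, even if both split halves agreed.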